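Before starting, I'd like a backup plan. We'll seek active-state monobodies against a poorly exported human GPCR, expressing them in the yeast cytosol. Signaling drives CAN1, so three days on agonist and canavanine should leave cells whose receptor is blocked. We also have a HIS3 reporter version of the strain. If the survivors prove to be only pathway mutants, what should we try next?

Your selection permits only one direction of effect, yet prolonged binding can push two ways. It may impede each target molecule while helping many more reach their site of action. A monobody that rescued your receptor's export could increase CAN1 expression and kill its host. An empty result wouldn't show that the library lacks binders.

This is a suspicion for monobodies, but active-state nanobodies can strengthen angiotensin receptor responses in yeast twofold to over tenfold without raising basal signal, seemingly through chaperoning. Other pairs inhibit, so try the opposite selection too.

Put the original library into the HIS3 strain. On histidine-free plates with agonist, use just enough 3-aminotriazole to stop an irrelevant-monobody control growing. Reject colonies that also grow without agonist. Retransform the rest, seeking higher maximal output with an unchanged baseline, then check an unrelated receptor and the agonist-affinity shift.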